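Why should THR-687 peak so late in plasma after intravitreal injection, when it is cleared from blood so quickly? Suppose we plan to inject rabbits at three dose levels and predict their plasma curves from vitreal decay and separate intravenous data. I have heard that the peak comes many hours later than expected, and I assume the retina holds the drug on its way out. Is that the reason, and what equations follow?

THR-687 does reach rabbit plasma quickly and then peak broadly after half a day to a day. Passage through ocular tissue is one possible reason, alongside drug-specific binding and slow routes outside the eye. The derivation works for any of them.

Begin with the total injected dose D. First-order loss leaves A = D·exp(−k1·t) in the vitreous. If that loss enters blood directly, the input k1·A is greatest at the moment of injection. Rapid clearance makes plasma follow its input closely, so the predicted curve turns over at about two hours.

A later peak calls for an input that rises before it falls. Insert a transit compartment holding an amount B:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

With B initially zero, the solution for unequal rates is:

B = D·k1·[exp(−k1·t) − exp(−k2·t)]/(k2 − k1)

Feed k2·B into the central systemic compartment. This input peaks at ln(k2/k1)/(k2 − k1), or at 1/k1 for equal rates. Both inputs integrate to D, so with linear clearance and complete absorption, total area under the curve cannot distinguish them.

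Timing differs between labs and drugs, so check yours before fixing the schedule. Simulate both models, including k2 within threefold of k1 as one scenario. Pilot one dose, sampling densely from the first hour through three vitreal half-lives, with a tail to six. If the first sample is highest, sample earlier. Overlay the direct prediction, and keep it if the rise, peak and tail match.

For the clearly later peak you expect here, fix k1 from vitreal decay and the systemic rates from intravenous data. Estimate one empirical k2 across all three doses, also fitting central volume if it was imprecise. Recheck the shape, expecting a much better fit that still peaks somewhat early, and center future sampling on the measured peak.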